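Switching off the lights in a magnet room is meant to remove radio noise that obscures weak deuterium signals. Yet dark lamps can still interfere, probably because their power supplies stay live. Only isolating the circuit at its breaker shows what the lighting contributes.

Similarly, removing one of three anchors for an enzyme's iron-sulfur cluster is meant to disable it. Substantial activity can remain after the cluster is chemically rebuilt, probably because abundant ingredients fill the damaged site. Each measure passes for complete until compared with a more thorough one.

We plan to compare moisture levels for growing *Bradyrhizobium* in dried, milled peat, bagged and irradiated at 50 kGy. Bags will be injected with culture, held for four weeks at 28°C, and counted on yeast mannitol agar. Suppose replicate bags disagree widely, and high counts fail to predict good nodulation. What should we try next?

The dose is our wall switch, trusted to give zero, and moist peat supplies the abundance that could restore what remains. Survivors could inflate counts while suppressing the inoculant, making poor bags look best. Because this remainder grows, our reference must be incubated too.

Such doses can leave *Deinococcus* alive in dried soil. In peat this is a suspicion, to be settled before crediting colonies to the inoculant.

1. Identify each colony type by strain-specific PCR.
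2. Inject replicate bags with sterile medium and plate throughout the four weeks, keeping plates at least a week.
3. If anything grows, pilot autoclaving. The soil starting point is 20 minutes at 123°C for 50 g, moist, in a 500 mL bottle.
4. Retest, then repeat the comparison with identically treated peat and uninoculated controls.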